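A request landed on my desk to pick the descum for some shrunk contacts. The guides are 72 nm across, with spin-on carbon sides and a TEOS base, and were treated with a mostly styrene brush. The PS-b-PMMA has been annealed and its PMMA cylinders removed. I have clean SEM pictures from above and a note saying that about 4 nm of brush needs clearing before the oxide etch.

I doubt that 4 nm is all there is. This brush can make the sides favor PS yet leave TEOS favoring PMMA. The base then claims its own PMMA layer, and the tethered PS stacks above it, cutting the cylinder off. My pictures would look just as clean over a plug tens of nanometers thick. I will get a TEM cross section, divide the remaining polymer thickness by the in-hole rate of our directional oxygen plasma, and add overetch. Before running it, I will check that enough mask will remain for the oxide etch.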